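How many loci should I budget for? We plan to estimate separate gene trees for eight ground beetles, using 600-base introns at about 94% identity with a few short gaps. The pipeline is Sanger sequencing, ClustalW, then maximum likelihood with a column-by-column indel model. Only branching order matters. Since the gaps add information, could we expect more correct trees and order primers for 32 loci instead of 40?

Best answer: Your saving depends on extracting extra information from something that another program has estimated. A model that takes such an estimate as observed fact interprets its errors along with everything else, so the benefit it offers on perfect input may never arrive.

Here the estimate is the alignment. ClustalW tends to compress columns, replacing gaps with mismatches between unrelated bases. The indel model assumes that everything in a column is homologous and allows at most one insertion there, so it explains merged columns with false histories. You would be giving up eight loci for an improvement you are unlikely to get.

Even at 94% identity with few, short gaps, ClustalW can erase the indel model's whole topological advantage and leave it a few percent behind treating gaps as missing. That small deficit is uncertain, and the evidence comes from small simulated trees. An advantage on scores that include branch lengths can survive, but you only want branching order.

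Keep the 40 loci in the budget and treat gaps as missing. Before making any cut, simulate families like yours, strip their gaps and realign them with your own settings, matching identity and gap content to your data after realignment. Run both methods on the true and realigned versions, and base the number of loci on the realigned success rates.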